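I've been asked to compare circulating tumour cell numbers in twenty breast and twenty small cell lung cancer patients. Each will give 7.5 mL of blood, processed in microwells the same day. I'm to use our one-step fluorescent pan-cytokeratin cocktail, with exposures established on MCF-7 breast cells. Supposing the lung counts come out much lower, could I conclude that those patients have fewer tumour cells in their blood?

I'd be holding two populations to a standard set on one strong responder. Whenever that happens, the population that responds less readily can slip under the bar and be scored as missing. I remember this from proteasomes: an inhibitor dose chosen on a sensitive subtype only partly blocks another, so the targeted subunit's share of activity reads low.

MCF-7 is my sensitive subtype, being full of cytokeratin. Small cell tumours can have little, and direct conjugates may show only a tenth of such cells. Equal numbers could therefore look severalfold different. No, I couldn't draw that conclusion.

The cocktail's wide isoform coverage won't make scarce protein bright. I'll stain both groups with unlabelled IgG1 cytokeratin antibodies at 5 µg/mL, wash, and add an IgG1-specific Alexa Fluor 488 secondary at 10 µg/mL. I'll order IgG2a clone 5B1 for CD45, since the secondary would bind an IgG1 clone such as HI30 and light up leukocytes. Even then I may find only half to 70% of dim cells, so I'll measure recovery for bright and dim lines at 10, 100 and 1,000 spiked cells before interpreting any gap.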